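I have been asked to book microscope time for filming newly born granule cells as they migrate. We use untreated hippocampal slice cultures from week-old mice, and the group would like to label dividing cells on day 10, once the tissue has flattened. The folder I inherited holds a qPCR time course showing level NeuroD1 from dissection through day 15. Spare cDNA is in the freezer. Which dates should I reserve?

A quick booking for day 10 could leave me almost nothing to film. Although NeuroD1 marks differentiating progenitors in vivo, cultured slices can retain its mRNA while losing around 90% of their granule cell output within a week.

I will rerun the spare cDNA for DCX and Hes5, normalizing to our reference gene and to freshly cut tissue. I expect both to roughly halve by day 3 and settle around a quarter, with the real loss being steeper. Provisionally, I will label at plating and schedule filming from there, unless BrdU/Prox1 counts support a later start.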